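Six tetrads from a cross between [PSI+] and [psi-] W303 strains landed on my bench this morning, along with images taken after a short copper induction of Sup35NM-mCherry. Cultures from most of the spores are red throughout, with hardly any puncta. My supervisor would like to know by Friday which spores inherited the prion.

Puncta appear when intact reporter joins aggregates already in the cell. Any fluorescent tag clipped from Sup35NM just fills the cytoplasm. That is probably why the mCherry fusion generally looks diffuse even in [PSI+] yeast, and it means I have no evidence yet that any spore lost the prion.

I need to transform the segregants with Sup35NM-GFP and induce them beside the [PSI+] parent and a [psi-][pin-] control carrying that plasmid. If the parent shows puncta, diffuse segregants become credible negatives. Otherwise they stay unscored, Friday or not.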